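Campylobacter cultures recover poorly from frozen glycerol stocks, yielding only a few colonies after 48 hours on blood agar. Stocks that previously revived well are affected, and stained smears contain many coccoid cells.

The likeliest cause is loss of viability from thawing or warming in storage, especially if the same vials are opened repeatedly. Coccoid cells indicate stress or ageing but don't identify the source, so poor incubation conditions are the other main suspect.

Plate an affected vial and an untouched backup alongside an actively growing strain, using fresh plates and a fresh gas supply.

- If only the used vial fails, replace it. Keep stocks at −80°C and scrape them on dry ice without thawing.
- If both stocks fail but the growing strain thrives, check the freezer log and try a copy stored elsewhere.
- If everything struggles, check jar seals, sachets, temperature and plates. You need about 5% oxygen, 10% carbon dioxide and moist agar.

For rescue, put a heavy inoculum on fresh, nonselective blood agar, incubate microaerobically at 37°C immediately, and allow four to five days. If that fails, try Brucella or Mueller-Hinton broth under the same conditions for 24 to 48 hours before plating.

Subculture survivors promptly and confirm identity and motility, since recovery from a few colonies can select variants. Smear young growth, as older colonies turn coccoid anyway. Then freeze a dense suspension of 18 to 24 hour growth in broth with 15 to 20% glycerol, making single-use aliquots and an untouched master.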